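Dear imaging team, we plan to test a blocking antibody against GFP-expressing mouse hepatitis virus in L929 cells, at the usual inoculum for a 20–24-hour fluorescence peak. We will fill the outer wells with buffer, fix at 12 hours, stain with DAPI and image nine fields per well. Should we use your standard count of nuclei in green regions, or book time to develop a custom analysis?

Use of a multiwell plate usually raises fears of edge evaporation, but your buffer-filled border deals with that.

More interesting is that you will recognise affected cells by a signal they might lose as they deteriorate. Such counts can miss the worst cases, much as receptor-binding probes miss some impaired T cells in tumours, probably because their receptors are too sparse or weak.

With this virus, the trouble follows the GFP peak, when fused cells die and go dark while still attached. Late plates therefore need syncytia identified separately, as clusters of nuclei. But that requires time for the cells to die, and you are fixing at least eight hours before the peak.

Take the standard count. Set the green threshold from uninfected wells, calculate the fraction of nuclei in green regions, and compare antibody wells with controls on the same plate.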